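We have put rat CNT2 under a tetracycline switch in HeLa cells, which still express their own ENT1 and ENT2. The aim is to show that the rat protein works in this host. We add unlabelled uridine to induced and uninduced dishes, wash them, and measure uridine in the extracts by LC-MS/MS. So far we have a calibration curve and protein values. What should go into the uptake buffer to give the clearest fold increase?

Mass spectrometry counts all the unchanged uridine left in a cell, including the cell's own. Write the uninduced signal as B = E + U, where E is endogenous uridine and U is uridine retained from background uptake. If induction adds S, then:

Ratio = (B + S)/B = 1 + S/B.

An inhibitor therefore helps only if it improves S/B. Dipyridamole blocks both ENTs, which can raise S by limiting efflux, but it may also trap E. If S doubles while B quadruples, S/B halves. The trapping explanation is untested, and this host may behave differently, so measure the terms.

Run induced and uninduced dishes with no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1) and 5 µM dipyridamole. Give each condition its own uridine-free blanks. A raised blank points to retention of E. Leave the blanks unsubtracted, since they can make up half of B and removing them leaves an unstable denominator.

Keep the condition with the highest ratio, with NBMPR as the starting candidate. Because E depends on the compound, compare again for each new substrate.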